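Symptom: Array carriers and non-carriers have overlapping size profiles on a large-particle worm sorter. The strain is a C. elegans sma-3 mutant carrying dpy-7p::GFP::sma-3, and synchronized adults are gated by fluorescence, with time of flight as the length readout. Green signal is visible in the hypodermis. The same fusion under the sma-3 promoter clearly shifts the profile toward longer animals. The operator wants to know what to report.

Possible cause: Cuticle collagen drivers, including dpy-7 and rol-6, sometimes fail to restore length with a Smad despite working in hypodermis. Fluorescence does not establish their suitability.

Remedy: Report the result as inconclusive and rebuild with elt-3. Then run strains expressing the Smad in the pharynx, with and without the dpy-7 construct, comparing each against its non-carriers. A larger shift with both suggests a hypodermal contribution that the single construct concealed.

Caution: The dpy-7 promoter has worked in some laboratories, so verify the ranking across several independent lines.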